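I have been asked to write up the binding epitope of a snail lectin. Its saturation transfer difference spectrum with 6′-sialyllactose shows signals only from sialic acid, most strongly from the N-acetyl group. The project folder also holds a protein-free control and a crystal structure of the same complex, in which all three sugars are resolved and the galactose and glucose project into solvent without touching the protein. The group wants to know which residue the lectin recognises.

My first question is whether the quiet sugars could be making contacts that I cannot see. That happens when a neighbouring residue binds through hydroxyl groups, whose protons exchange away in D2O, and its nearby carbon-bound protons fall in a crowded part of the spectrum. With only a spectrum to go on, I would need the methyl glycoside and a linkage isomer before dismissing the galactose.

Here, though, I have a structure of this protein with this glycan. The galactose is resolved and touches nothing, so there is no contact for the spectrum to have missed. The solution data and the crystal agree, and I can use the ordinary reading without ordering more sugars.

I will confirm that the protein-free control is blank, calculate (Ioff − Ion)/Ioff from the off-resonance and on-resonance intensities of each resolved proton, and scale the values to the strongest. Overlapped protons will go into the table as undetermined. The write-up will say that the lectin recognises the terminal sialic acid, with the map shown beside the structure.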